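**Following up an unsuccessful LIF rescue**

Four hours after cutting, brain slices from old rats weaken their synapses under slow stimulation much less than slices from younger adults do. By six hours the gap has largely closed, possibly through changes in resting calcium.

Likewise, two types of a cattle bacterium are distinguished by whether they release a gas that blackens a test strip. Slow producers leave it white at the standard three days, though most darken it by five.

Both tests mistake lateness for inability by using a deadline that suits faster cases.

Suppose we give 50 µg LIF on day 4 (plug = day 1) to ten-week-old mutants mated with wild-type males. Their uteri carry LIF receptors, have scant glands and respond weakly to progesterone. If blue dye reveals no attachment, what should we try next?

The mutant uterus corresponds to the old slice or sluggish bacterium, and day 4 to the early test, so we could abandon a rescuable line. Unlike the strip, it needs more than a later reading, because LIF must arrive after priming. Receptivity may simply be late, by about a day in the one line characterized.

1. Compare day 4 and 5 mutants with day 4 controls. Look for low Ihh, Hdc and Fst and high Ltf that then normalize.
2. If they normalize on day 5, inject LIF at 09:00 that day and collect on day 6, alongside vehicle-treated mutants.
3. If decidualization is poor, test longer priming in both genotypes. Ovariectomize on day 4, give 2 mg progesterone daily from day 5, and add 25 ng estradiol plus LIF on day 9.
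4. Score decidualization on days 11 and 13.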